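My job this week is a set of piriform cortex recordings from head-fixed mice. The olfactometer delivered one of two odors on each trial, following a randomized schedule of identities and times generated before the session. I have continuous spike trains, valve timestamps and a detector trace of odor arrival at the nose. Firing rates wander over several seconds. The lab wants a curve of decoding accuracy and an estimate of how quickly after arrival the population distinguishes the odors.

Wandering rates and a decoding onset make me pause. If the mouse generated the event and I averaged backward from it, I would be selecting neural states that happened to end in action. Their persistence could look like foresight, and I would need regularly sampled windows and a simulated null with the same dynamics.

But this schedule existed before the mouse was on the rig. Nothing in its brain determined when an odor came or which one it was, and my question concerns the response afterward. The wandering is just noise here. I can align to the odor as usual.

First I'll define time zero from the detector trace, since valve timestamps leave out travel through the tubing. I'll check that both odors arrive with similar delays, and exclude failed deliveries by a rule fixed in advance.

Then I'll extract half a second before arrival through one second after it. I'll count spikes in 20-millisecond bins, stamping each with its end time so that later spikes cannot make the onset look early.

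For each bin I'll fit a regularized logistic classifier for odor identity. I'll hold out whole blocks, keep normalization and tuning inside the training folds, and plot balanced accuracy.

For significance, I'll shuffle identities within blocks and rerun everything many times, keeping each run's peak accuracy across bins. The 95th percentile of those peaks gives a threshold corrected for searching over time. Random assignment makes this shuffle a fair null.

Bins before arrival should hover around chance. If they don't, I'll look for odor leaks, distinguishable valve clicks or a coding error.

Finally, I'll take the first significant bin after arrival as each animal's onset and report the variation among animals. I'll include the bin width, neuron counts and trial counts, because they affect how soon a difference becomes detectable.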